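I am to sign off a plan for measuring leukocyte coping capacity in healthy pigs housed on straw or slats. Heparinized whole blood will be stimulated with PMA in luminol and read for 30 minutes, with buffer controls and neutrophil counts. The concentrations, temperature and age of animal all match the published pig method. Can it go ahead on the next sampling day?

The fixed finish catches my eye, because a response that develops after we stop looking gets marked down as feeble or missing. Some heme-binding proteins take hours to show their telltale absorbance peak, possibly because they prefer reduced heme, and a prompt scan misses it.

For that to happen, our subjects must be slower than those the window was made for. Horses would be. With about 0.9 µM PMA at 37.5 °C, their blood peaks at around 50–60 minutes and needs at least 90 minutes of recording.

But these are pigs, tested under the conditions in which pigs peak at 10–15 minutes. Half an hour covers the rise, the top and the downturn. I will approve the 30-minute run as written, with the usual correction for neutrophil number.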